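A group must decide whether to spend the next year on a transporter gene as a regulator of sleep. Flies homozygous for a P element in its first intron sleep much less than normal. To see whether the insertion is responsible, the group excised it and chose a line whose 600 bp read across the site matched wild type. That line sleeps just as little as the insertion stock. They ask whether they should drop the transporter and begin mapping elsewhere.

The argument for dropping it has two premises: excision restored the gene, and the phenotype remained. The read supports the first for only 600 bases.

Excision breaks the chromosome, and the recovered line can have an intact site together with a tiny indel 1–2 kb away. This rests on few cases, and its rate is unknown. Still, two histories now predict the same data. Either an unrelated mutation shortens sleep in both stocks, or a new lesion has replaced the insertion as the gene's defect.

A new lesion would be absent from the parental chromosome, which gives the test. From homozygotes, sequence overlapping amplicons through the whole transporter gene and promoter, reaching at least 2 kb to each side of the site, whatever their band sizes. Compare them with the insertion stock, background strain and other excisions, and confirm unique changes with a new PCR.

Next, measure sleep over a spanning deficiency. Clean sequence and complementation support mapping elsewhere. Failure to complement justifies transgenic rescue, with wider sequencing if no change was found. If an indel appears, repeat the reversion test with a fully sequenced, unchanged excision before deciding the project's future.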